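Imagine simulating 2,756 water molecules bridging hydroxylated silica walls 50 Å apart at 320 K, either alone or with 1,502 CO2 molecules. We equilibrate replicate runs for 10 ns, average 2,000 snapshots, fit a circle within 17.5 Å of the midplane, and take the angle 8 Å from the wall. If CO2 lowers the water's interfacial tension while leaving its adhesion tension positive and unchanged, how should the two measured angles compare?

We expect a smaller angle, measured through the water, when CO2 is present. Young's equation gives cos θ as the adhesion tension divided by the interfacial tension. With a positive, unchanged numerator and a smaller denominator, the cosine rises and the angle falls, reaching zero if wetting becomes complete.

We should consider whether taking the angle 8 Å from the wall could undo this, because the tangent to a curved meniscus changes with height. For a circular meniscus between walls 25 Å from the midplane, the cosine of the local angle is proportional to distance from that plane. We measure at 17 Å, so our measured cosine is roughly 17/25, or 0.68, times the value extrapolated to the wall. As an illustration, wall angles of 40° and 20° would read as about 59° and 50°.

This convention therefore raises both angles and narrows the gap between them, but it applies the same positive factor to both cosines and cannot reverse their order. It also keeps our measurement inside the fitted region and clear of the strongly layered water next to the silica. How easily we resolve the difference will depend on the size of the tension change relative to the scatter among replicates.

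The original expectation holds: we should measure a smaller contact angle with CO2 than with water alone.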